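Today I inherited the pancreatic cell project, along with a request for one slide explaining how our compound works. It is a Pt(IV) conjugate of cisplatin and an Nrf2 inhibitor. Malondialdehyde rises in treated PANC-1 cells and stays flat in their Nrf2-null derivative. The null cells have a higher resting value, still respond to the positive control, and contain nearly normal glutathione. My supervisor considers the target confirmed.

The deleted gene helps supply reductants, and this conjugate needs reducing. My null cells might therefore see little active drug, whatever their baseline or headroom. Their glutathione is no reassurance, since protein cysteines can drive activation.

I will add free cisplatin to skip that step. My verdict will rest on a time course in both genotypes, with total platinum measuring uptake and DNA-bound over total platinum measuring release. Only if both match will I argue for target dependence. Published findings conflict, so I must check our own cells.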